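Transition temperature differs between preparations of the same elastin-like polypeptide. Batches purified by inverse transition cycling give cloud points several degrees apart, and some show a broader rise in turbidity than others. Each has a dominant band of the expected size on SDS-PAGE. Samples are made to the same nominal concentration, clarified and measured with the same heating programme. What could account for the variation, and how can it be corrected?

Residual salt from cycling is the likeliest cause, since it lowers the cloud point and is invisible on gels. Dialyse all batches cold against one lot of buffer, checking conductivity and pH.

Next, true concentrations may differ, especially if samples were weighed or lost material during clarification. Dilute samples cloud later and more gradually, so match them by A280 after clarifying (A205 without tryptophan or tyrosine), for example at 25 µM.

If differences survive both corrections, suspect contaminants or truncated chains, particularly in batches with broad transitions. An A260/A280 well above 0.6 suggests nucleic acid, removable with polyethyleneimine and another cycle or two. Overloaded gels or intact mass spectrometry reveal truncations, which may need size exclusion.

Dissolve samples fully overnight at 4°C, and include a reference batch in every run.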